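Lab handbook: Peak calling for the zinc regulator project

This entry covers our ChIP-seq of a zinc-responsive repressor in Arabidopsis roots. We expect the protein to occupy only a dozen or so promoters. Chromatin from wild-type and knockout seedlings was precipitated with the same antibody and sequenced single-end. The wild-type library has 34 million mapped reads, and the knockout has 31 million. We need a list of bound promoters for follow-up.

Call peaks with MACS2 as usual, using every read.

1. Compare depths first. When a factor has few sites and its ChIP is roughly ten or more times deeper than the control, full-library calling can miss sites that random subsets near the control's depth recover. Our ratio is about 1.1, so subsampling would only risk sensitivity.
2. Run `macs2 callpeak -t wt.bam -c ko.bam -g 1.2e8 -q 0.05`. The knockout accounts for nonspecific antibody binding.
3. Confirm sites by ChIP-qPCR against the knockout, because any single library can contain artifacts.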